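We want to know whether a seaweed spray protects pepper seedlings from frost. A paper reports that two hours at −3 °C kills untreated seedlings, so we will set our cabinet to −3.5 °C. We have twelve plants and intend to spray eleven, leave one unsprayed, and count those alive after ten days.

Suppose each unsprayed seedling survives independently with probability s. All n die with probability (1 − s)^n. Setting this to 0.05 gives the 95% upper limit, s = 1 − 0.05^(1/n).

The published claim may rest on one plant, which allows survival up to 95%. Even your colder setting could leave half alive. Your lone control would then die half the time, while five or six sprayed plants typically survived with a useless spray.

Until the baseline is verified, expect surviving controls. Randomize six plants to each group and compare them with Fisher's exact test, accepting that only very large effects will show.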